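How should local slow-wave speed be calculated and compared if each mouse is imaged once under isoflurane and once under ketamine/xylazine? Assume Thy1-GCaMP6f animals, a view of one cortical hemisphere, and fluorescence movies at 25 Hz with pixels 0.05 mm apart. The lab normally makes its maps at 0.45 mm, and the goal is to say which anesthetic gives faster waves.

Begin with what a pixel records, which is fluorescence rising and falling as a wave passes. Detrend that trace, filter it at 0.1–5 Hz and z-score it. Mark upward Hilbert-phase crossings of −π/2 and cluster them into waves. Each wave now has an arrival-time map T(x, y).

A front moving at speed v takes ds/v to advance a distance ds. The steepest slope of T is therefore 1/v, giving

v = 1/√((∂T/∂x)² + (∂T/∂y)²).

Nearly simultaneous arrivals send this value toward infinity.

On a grid of spacing h, each derivative becomes a difference, such as [T(x + h, y) − T(x, y)]/h. Structure smaller than h is unresolved, and the slope depends on the distance spanned. What you measure is thus v(h). Nothing requires two conditions' curves to be parallel, so sharing one h establishes their order only there.

The order can indeed reverse, with isoflurane overtaking ketamine/xylazine as h grows, although the evidence is limited. The formula does not establish why. Differently oriented gradients may cancel at large h, or timing noise may steepen slopes at small h. Neither end can be presumed correct. Coarsening can also increase planarity, the alignment of optical-flow vectors, so that measure cannot validate a coarse grid.

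The method is therefore to trace the curves:

1. Downsample by factors 1 to 9, reaching 0.45 mm.
2. Repeat detection at each h, scaling the clustering parameters.
3. Plot speed, planarity, wave count and interwave interval against h for each anesthetic.
4. Repeat using local minima to reveal detector effects.
5. If the gap changes, analyze simulated plane waves of known speed with your frame rate and each condition's noise. Similar drift points toward timing noise, and a spacing that recovers the known speed is the first thing to try. Otherwise, real fine structure is more probable.

If the curves keep their order, report it for 0.05–0.45 mm. If they cross, conclude that the faster anesthetic depends on the scale measured.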